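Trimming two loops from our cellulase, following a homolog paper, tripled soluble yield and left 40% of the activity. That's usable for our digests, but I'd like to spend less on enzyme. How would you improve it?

I'd put each loop back separately, since one deletion may provide most of the solubility while the other costs most of the activity. Assuming that 40% is per milligram, you currently get only 1.2 times the original activity per litre of culture, so there's room to gain.

Express both single deletions beside wild type and your double, using 50 mL cultures in triplicate. Rank them by sugar released per millilitre of culture, on your real substrate over a full digest, because CMC can hide losses on crystalline cellulose.

If either deletion costs activity, compare your cuts with an AlphaFold model overlaid on a substrate-bound homolog. Borrowed boundaries can remove a substrate contact at a loop's edge, so putting back a residue or two may recover activity while keeping the yield. Restore residues lining the substrate cleft, especially tryptophans and tyrosines, and try gentler trims from each end separately or a two to four residue glycine/serine bridge. Also preincubate the enzyme overnight at digest temperature. If it fades faster than wild type, run digests 5 to 10 °C cooler or try consensus stabilising mutations. The fallback is full length with a solubility tag, expressed at 16 to 18 °C if you use E. coli.

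The quickest saving may be in the digest itself. Try half your enzyme dose with 0.1% Tween 20 or 1 mg/mL BSA to reduce losses on lignin, and add beta-glucosidase if cellobiose accumulates. Clarified lysate may also work, saving you the purification.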